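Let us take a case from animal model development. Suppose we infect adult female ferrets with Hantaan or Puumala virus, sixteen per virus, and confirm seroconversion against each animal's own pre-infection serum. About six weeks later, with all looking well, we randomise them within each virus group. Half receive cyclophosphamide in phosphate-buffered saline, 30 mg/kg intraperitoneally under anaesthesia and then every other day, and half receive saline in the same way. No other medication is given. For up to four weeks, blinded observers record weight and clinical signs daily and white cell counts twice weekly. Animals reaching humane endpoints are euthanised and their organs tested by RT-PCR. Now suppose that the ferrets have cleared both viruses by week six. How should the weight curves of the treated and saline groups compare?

If both viruses have been cleared, immunosuppression has nothing to reactivate, and we might expect the curves to overlap. That requires cyclophosphamide to have little effect on weight by itself, so we need to consider the dose.

Giving 30 mg/kg every other day amounts to roughly 100 mg/kg a week, and about 420 mg/kg over four weeks. This is an intensive cytotoxic regimen for a small carnivore, with no time for the marrow to recover between doses. We should expect white counts to fall steeply within a week or so, along with reduced appetite, gut injury and possibly haemorrhagic cystitis. Without antibiotics, the animals will also be vulnerable to infection by their own bacteria. Anaesthesia and injections are shared by both groups, but these drug effects belong to the treated group alone.

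Randomisation and blinding will let us attribute any decline to treatment, but cannot tell us whether a virus was involved. For that we need uninfected ferrets on the same regimen, together with the organ RT-PCR, which should be negative here. Bacterial cultures and histology would help identify the actual cause.

We therefore expect the curves to separate. The saline animals should hold roughly steady, while the treated animals in both virus groups lose weight, probably beginning in the first week or two, with some reaching humane endpoints despite having no hantavirus left.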